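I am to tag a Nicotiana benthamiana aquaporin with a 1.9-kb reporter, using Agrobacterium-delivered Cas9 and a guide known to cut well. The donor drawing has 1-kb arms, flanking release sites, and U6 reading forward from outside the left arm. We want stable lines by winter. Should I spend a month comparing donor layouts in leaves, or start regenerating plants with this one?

Poor cutting would be the usual worry, but this guide is already proven.

What I notice instead is that a helper element could sit in more than one place, and the drawing has simply picked one. When nobody knows how a helper works, the natural-looking position need not be the useful one, and failure there says little about the others.

My helper is U6. If it is idle on the left, I would spend months with what amounts to a basic donor, possibly recover nothing, and blame the promoter.

Placement can matter that much. U6 can add nothing at the left end, yet raise knock-in about fourfold when reading backward from the right, even with a 2-kb insert. The evidence covers only one locus, so I will take the month. I will build promoterless, left-forward and right-reverse donors, each releasable from the T-DNA and carrying an intron-containing, in-frame reporter. I will infiltrate them with identical Cas9 and guides, measure after two days, and divide by the promoterless signal, in three independent experiments. The best donor goes into tissue culture.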